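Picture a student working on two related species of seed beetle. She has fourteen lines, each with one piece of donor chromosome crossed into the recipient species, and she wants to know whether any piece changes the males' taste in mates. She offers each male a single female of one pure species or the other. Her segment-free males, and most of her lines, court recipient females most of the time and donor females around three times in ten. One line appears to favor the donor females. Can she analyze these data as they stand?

Ask yourselves when pure donor females would be a poor test. It happens when males refuse them outright, probably for several reasons at once. A chromosome piece removes one reason, the others remain, and you record a zero for a piece that really matters. Then you would want a gentler target, such as a hybrid female.

Now look at her baseline. Ordinary males court donor females three times in ten. Those females are clearly second choice, yet they get courted, so there is room to see a shift. Hybrids would cost her a generation of breeding and solve nothing.

So yes, she goes ahead. For each line, she takes the fraction courting donor females and subtracts the fraction courting recipient females. She runs Fisher's exact test on those counts and applies Holm correction across the fourteen lines. If her unusual line stays significantly positive while the others are negative, she has a candidate, because mere laziness would not flip the ranking. Then she repeats it with fresh beetles.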